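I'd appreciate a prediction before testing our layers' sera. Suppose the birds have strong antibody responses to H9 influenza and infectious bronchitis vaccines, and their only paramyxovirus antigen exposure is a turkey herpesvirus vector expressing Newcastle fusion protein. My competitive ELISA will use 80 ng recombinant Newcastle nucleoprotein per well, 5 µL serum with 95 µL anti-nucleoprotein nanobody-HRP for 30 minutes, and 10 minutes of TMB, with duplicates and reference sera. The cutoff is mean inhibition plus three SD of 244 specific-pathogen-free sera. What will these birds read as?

Serum lowers the signal in this assay when its antibodies block the nanobody's site on Newcastle nucleoprotein. The herpesvirus vector supplies only the Newcastle fusion protein, so even a well-vaccinated bird has had no Newcastle nucleoprotein to respond to.

Could the strong influenza and bronchitis responses block the probe instead? Both viruses have nucleoproteins, but they belong to different families, and those proteins have no meaningful antigenic resemblance to Newcastle's. Antibodies would have to bind at or beside one particular epitope, strongly enough to compete at a 1:20 serum dilution. Other avian paramyxoviruses would be the plausible source of such antibodies, and your birds have met none.

The birds should therefore read negative, with strong TMB colour and low inhibition close to that of your specific-pathogen-free sera, allowing for an occasional borderline sample. That is the expected result for uninfected birds given this vaccine, even when it has worked well.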